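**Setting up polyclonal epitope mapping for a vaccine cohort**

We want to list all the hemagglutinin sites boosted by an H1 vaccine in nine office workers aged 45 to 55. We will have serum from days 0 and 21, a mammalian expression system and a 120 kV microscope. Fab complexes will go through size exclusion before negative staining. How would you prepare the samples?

**Best answer**

Start from the interval in which your complexes must hold together unaided. Any separation can break marginal contacts, and what it breaks looks as though it never assembled. Protein chemists meet this when a cross-linked complex runs as halves on a native gel despite being whole in solution, perhaps because the modification loosens an interface.

Your marginal contacts are likely to involve memory. People of this age have met older H1 strains, and the vaccine can activate their B cells through many weak contacts together. The resulting antibodies, cut to single Fabs, probably slip off the vaccine antigen during purification. Your list could come out too short.

Recalled Fabs can be visible on a strain like the one that primed them, though direct evidence is sparse. So express three trimeric ectodomains: the vaccine strain, a seasonal H1 from your donors' childhood and one from about twenty years later. Make six separate complexes per donor, pairing each bleed with each antigen. Incubate about 500 µg of digest with 10 µg of antigen for 16–20 hours at room temperature, purify, and stain promptly with equal delays. Compare day 21 with day 0 on each antigen, and combine the gains.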